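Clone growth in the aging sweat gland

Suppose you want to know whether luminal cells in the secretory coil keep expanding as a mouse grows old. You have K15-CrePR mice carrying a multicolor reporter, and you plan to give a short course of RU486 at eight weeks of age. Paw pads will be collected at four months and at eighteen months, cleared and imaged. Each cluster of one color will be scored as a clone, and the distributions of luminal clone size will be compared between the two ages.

Most people would dose the adults and count every colored cluster as a luminal clone. However, in adult mouse sweat glands K15-CrePR labels myoepithelial cells as well as luminal cells. Shortening the course is no safeguard, since two days of RU486 is enough with a tdTomato reporter. The size distribution could therefore mix two lineages, and a change in one could be credited to the other.

Induction at postnatal days 5–9 (P5–P9) has been reported to label only luminal cells at P22 with a LacZ reporter. Laboratories have had differing results, so establish which cells your own protocol marks before you age a cohort.

1. Give a pilot group RU486 at P5–P9, using the multicolor reporter and the dose intended for the experiment.
2. Give a second group vehicle and house it separately, so that any label in it reveals leaky recombination.
3. At P22, co-stain the pads for K8 to identify luminal cells, and for smooth muscle actin or p63 to identify myoepithelial cells. Count the labeled cells in each layer.
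4. Accept the protocol only if luminal labeling is good and there is almost none in myoepithelial cells or vehicle controls.
5. If it fails and the controls are clean, adjust the dose and repeat, or choose another luminal driver. If the controls are labeled too, replace the reporter or driver and repeat.
6. After a pass, age the induced mice without further doses. Selectivity has not been shown to last, so age vehicle controls beside them and stain both groups at each collection. Otherwise, late leak could pass for small luminal clones.

Clones marked in pups include growth during gland maturation, so use the four-month group as the adult baseline. For this comparison, set aside the eight-week induction and commit mice to the eighteen-month chase only after the P22 counts pass.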